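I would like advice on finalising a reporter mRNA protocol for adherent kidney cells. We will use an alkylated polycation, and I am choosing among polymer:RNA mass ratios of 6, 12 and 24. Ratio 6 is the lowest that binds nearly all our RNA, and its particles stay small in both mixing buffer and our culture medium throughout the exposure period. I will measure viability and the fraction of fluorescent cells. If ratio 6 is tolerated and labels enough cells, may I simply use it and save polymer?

Yes. The occasion for rejecting the lowest binding ratio is when it forms large, toxic aggregates that binding and charge measurements miss. This happens with C14-PEI in adherent lung cancer lines, where doubling the polymer gives smaller particles and healthier, dimmer cells. Your ratio 6 particles stay small in buffer and in medium for the whole exposure, so there are no aggregates for additional polymer to remove. You can optimise in the ordinary way.

1. Decide beforehand what viability and what fraction of fluorescent cells your later experiments require. This keeps you from paying for extra signal that you do not need.

2. Prepare ratios 6, 12 and 24 with the same amount of RNA. Keep your existing buffer, concentrations and incubation time, since these are the conditions under which the particles stay small.

3. Seed the cells evenly and give replicate wells the same RNA dose and exposure time. Include untreated cells, medium without cells, and cells given each amount of polymer alone.

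4. Read viability and fluorescence at the time you will use routinely. Subtract the medium-only background from the viability signal, divide by the corrected untreated value, and set the fluorescence threshold using untreated cells.

5. Compare ratio 6 with your requirements. If it is tolerated but labels too few cells, see whether a higher ratio supplies enough while remaining dispersed and tolerated. If every ratio harms the cells, lower the dose and repeat.

You have no reason to introduce acidic mixing or to double the polymer as a precaution. If ratio 6 meets your viability and labelling targets, write it into the protocol and keep the saving.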